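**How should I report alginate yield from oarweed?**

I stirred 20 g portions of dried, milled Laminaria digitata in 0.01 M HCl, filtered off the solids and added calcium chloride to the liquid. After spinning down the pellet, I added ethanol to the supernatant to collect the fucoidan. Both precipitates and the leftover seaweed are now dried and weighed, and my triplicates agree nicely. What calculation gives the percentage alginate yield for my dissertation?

**Best answer**

Most people would divide pellet weight by seaweed weight, but here that could overstate the yield severalfold, possibly tenfold or more. Such dilute acid releases fucoidan and little alginate, and calcium does not precipitate alginate selectively. Your pellet may hold more fucose than mannuronic acid, however well the triplicates agree.

Wash, dry and reweigh both precipitates. Hydrolyse a portion of each in 72% sulfuric acid at 30 °C for one hour, then in 4% at 121 °C for one hour, with a known alginate alongside to estimate recovery. Measure mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography.

Add the two recovery-corrected uronic acid mass fractions and multiply by 0.907 to get the alginate fraction. Then use:

Yield (%) = 100 × pellet mass × alginate fraction ÷ dry seaweed mass.

Repeat this for your "fucoidan", because alginate can stay dissolved until the ethanol goes in.

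The size of the error rests on thin evidence, so only your own analysis can settle it. Until then, write "CaCl₂-precipitated solids, alginate content undetermined".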